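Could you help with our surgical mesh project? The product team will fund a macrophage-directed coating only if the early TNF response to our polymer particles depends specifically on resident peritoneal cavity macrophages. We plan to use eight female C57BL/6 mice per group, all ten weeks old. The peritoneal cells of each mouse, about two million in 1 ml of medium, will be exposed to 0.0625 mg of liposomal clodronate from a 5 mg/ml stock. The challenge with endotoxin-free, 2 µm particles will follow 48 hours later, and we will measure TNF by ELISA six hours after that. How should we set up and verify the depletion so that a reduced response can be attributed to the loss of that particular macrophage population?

Because you are treating isolated cells, liver and spleen depletion and monocyte recruitment cannot confound the result. The dose is 0.0625 mg ÷ 5 mg/ml = 12.5 µl per ml of culture, although its effectiveness needs confirming.

Selectivity within the dish is harder. Clodronate liposomes can kill small monocyte-derived macrophages and some dendritic cells alongside the large resident macrophages, so TNF could fall because a minor but productive population disappeared. Surviving phagocytes might also be blunted by ingesting liposomes or apoptotic cells. PBS liposomes control for the lipid, but not the corpses.

Conversely, depletion removes a source of IL-10 and leaves more particles per survivor, so unchanged or higher TNF would not exclude a resident contribution. Counting the lost cells therefore cannot settle attribution, whereas selectively replacing them tests it directly.

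I would split each mouse's cells among untreated, PBS-liposome and clodronate conditions, each with and without particles, keeping cell density and drug concentration unchanged. Wells of 150,000 cells in 75 µl allow about thirteen per mouse (2,000,000 ÷ 150,000). At 48 hours, wash all wells alike, retaining nonadherent cells, and add a fixed particle dose. Analyse the eight mice as paired replicates.

Two precautions matter. First, verify depletion in parallel wells at challenge by absolute viable counts, including detached adherent cells. Distinguish F4/80-high, ICAM2-positive residents, mostly Tim4-positive, from F4/80-low, MHCII-high macrophages, dendritic cells and B cells. Aim for at least 90% resident loss, gating against time-matched controls because markers drift in culture.

Second, replenish washed, depleted wells with either sorted residents or the other phagocytes, each at its control abundance, using extra donors' cells cultured equally long.

Recommend funding only if TNF falls relative to PBS liposomes and residents restore it while the other phagocytes do not. I am fairly confident that any particle-induced TNF will fall, but less sure of selective rescue, which would establish dependence in culture only.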